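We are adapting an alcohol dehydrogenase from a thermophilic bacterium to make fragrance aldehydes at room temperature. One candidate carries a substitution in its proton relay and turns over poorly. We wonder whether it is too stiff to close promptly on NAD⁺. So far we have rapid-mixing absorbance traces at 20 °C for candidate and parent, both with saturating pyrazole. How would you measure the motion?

A rate measured at saturating ligand still includes every first-order step between binding and the final signal. Pyrazole deprotonates and forms an adduct after binding, so a damaged relay can imitate stiffness however much you add.

First confirm that your protein's tryptophan emission responds to closure. Then screen ligands that capture the closed form by other means. Trifluoroethanol avoids the adduct, and a carboxylate such as caprate also avoids deprotonation. Support for this approach is narrow, so establish that they bind your enzyme.

For each usable ligand, collect fluorescence transients over a grid of NAD⁺ and ligand concentrations, and extrapolate to the limiting rate for candidate and parent. Put most of your effort here. Assuming the ligands bind after closure, real stiffness must show up with all of them. A penalty peculiar to pyrazole points to its chemistry.

Finally, fit the fastest ligand's traces simultaneously to the integrated rate equations for cofactor binding, reversible closure and capture, allowing each enzyme form its own fluorescence. Treat the closing constant as provisional, because capture may still contribute to the delay.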